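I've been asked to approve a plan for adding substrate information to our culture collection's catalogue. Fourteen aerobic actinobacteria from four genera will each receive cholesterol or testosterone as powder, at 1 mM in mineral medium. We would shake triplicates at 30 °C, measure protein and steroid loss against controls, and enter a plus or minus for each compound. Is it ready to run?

What catches my eye is how varied the organisms are, and how uniform their treatment is. A single recipe lies close to what some candidates need and far from what others need, so the result partly measures their fit to the recipe. I remember that newborn mouse pituitary cells look little better than adult cells at forming organoids in the adult medium, yet far outdo them in a leaner one, possibly because they make some supplements themselves.

Our equivalent of the adult medium is bare powder. Strains that can use a steroid only with a solubilizer would get a minus, and catalogue users would assume that they lack the pathway.

Could I just add one carrier everywhere, or only to the less soluble cholesterol? No. The requirement varies with strain and steroid together, and nobody knows why. Solubility doesn't predict it, growth on one steroid doesn't vouch for another, and a strain served by one carrier may fail with the other.

I'll approve powder as a first round only. Every negative goes on to separate flasks with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at tolerated levels, each with steroid-free and uninoculated controls. Pairs that fail all three will be listed as "growth not detected", with the conditions beside them.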